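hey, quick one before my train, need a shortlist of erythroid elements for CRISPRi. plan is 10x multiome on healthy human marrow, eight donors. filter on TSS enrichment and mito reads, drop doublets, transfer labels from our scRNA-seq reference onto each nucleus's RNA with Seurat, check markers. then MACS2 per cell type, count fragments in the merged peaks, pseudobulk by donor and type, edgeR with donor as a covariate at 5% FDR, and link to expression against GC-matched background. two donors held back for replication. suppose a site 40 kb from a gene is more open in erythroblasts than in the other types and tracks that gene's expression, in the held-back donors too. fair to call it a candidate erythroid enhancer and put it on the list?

What else separates erythroblasts from the other marrow cells, apart from activity at this site? Their chromatin condenses as they mature, and globin comes to dominate their RNA, so quality filters and library scaling will not treat every type identically. We may lose late erythroblasts, but that mainly costs us candidates. Scaling could exaggerate a small accessibility difference, and would do so in the held-back donors too. However, edgeR's usual normalisation absorbs much of a broad shift, and globin dominance tends to depress other transcripts, which works against a spurious positive link for most genes.

We might also worry about circularity, but the labels come from RNA and the tested difference comes from chromatin, so the site did not define its own group. Calling peaks by type gives abundant populations more discovery power, yet recounting everyone over the merged intervals means we never mistake an uncalled peak for a closed one. Comparing types within donors largely removes genotype and sample handling as explanations.

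The link to the gene is the softest step. Any erythroid-specific peak can correlate with any erythroid-specific transcript simply through cell identity. GC matching does not remove that, and replication would reproduce it. Ambient erythroid RNA would mostly blur the contrast rather than create an open site. So our element could regulate a different neighbour, or be open without regulating anything. That would matter if we were declaring an established enhancer of this gene, but we are choosing what to perturb, and CRISPRi tests exactly that uncertainty. A distance of 40 kb is plausible for an enhancer and generally beyond direct local silencing of the gene's promoter.

Yes, call it a candidate erythroid enhancer and put it on the list, with the plan unchanged. I'm confident the evidence would justify that label. The remaining risk is that repressing the site leaves the gene untouched, which is an ordinary outcome for a well-chosen candidate in this kind of screen.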